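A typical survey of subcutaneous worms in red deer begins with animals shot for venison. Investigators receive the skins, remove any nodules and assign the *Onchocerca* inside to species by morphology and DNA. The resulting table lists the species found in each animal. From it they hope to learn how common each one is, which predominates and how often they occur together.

Follow an infection on its way into that table. A nodule must end up on the examined surface, be noticed and be identified. Call the combined probability s. At true prevalence p, the expected proportion recorded is p × s, so comparing species directly requires similar values of s.

Skinning breaks that condition. *O. jakutensis* nodules cling to the skin, whereas *O. flexuosa* nodules mostly stay behind in the fascia over the back muscles. Mixed infections then look single, however good the identification.

Among n deer, the chance of finding nothing is approximately exp(−n × p × s). Equating this to 0.05 yields a 95% upper limit of about 3/(n × s). For *O. flexuosa* on skins, s is unknown and may approach zero, so quote no limit.

The remedy is to raise s. Choose deer regardless of visible nodules, and search each inner skin and its untrimmed carcass, from shoulder blades to sacrum and over the thighs. Evidence for the separation is limited and skinning techniques vary, so check it by tabulating identified species against surface.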